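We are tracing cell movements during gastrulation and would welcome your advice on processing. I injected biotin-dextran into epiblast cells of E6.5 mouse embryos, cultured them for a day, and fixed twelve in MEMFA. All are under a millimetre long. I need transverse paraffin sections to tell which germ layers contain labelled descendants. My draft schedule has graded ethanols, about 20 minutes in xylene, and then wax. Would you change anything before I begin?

Keep your schedule. Extending xylene to 12–16 hours is reported to help with early Xenopus embryos, whose dense yolk may be slow to give up alcohol and admit wax. Yours are mouse embryos, which have no such yolk mass, even in the structure called the yolk sac. Their thin cell layers clear quickly, so a night in xylene would risk brittleness for no known gain. Dehydrate fully, clear for about 20 minutes until translucent, and embed as you normally would. Cut a spare first to confirm your orientation and section quality.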